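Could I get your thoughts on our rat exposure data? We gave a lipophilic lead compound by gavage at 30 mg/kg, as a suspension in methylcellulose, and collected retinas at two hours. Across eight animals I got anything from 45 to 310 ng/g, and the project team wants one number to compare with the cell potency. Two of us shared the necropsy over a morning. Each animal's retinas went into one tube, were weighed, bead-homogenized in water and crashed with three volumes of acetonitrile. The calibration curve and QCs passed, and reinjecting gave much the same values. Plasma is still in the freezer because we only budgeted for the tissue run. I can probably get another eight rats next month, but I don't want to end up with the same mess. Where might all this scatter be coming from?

My best bet is variable oral exposure. A lipophilic compound can settle in methylcellulose, giving unequal doses, and its absorption depends on particle size and food in the stomach. At two hours, some rats may be near their peak while others are still absorbing.

I would run the frozen plasma before ordering animals, since eight samples cost much less than another study. If retina tracks plasma and the ratios are fairly tight, the scatter comes from dosing or absorption. If plasma is tight, look at tissue handling. Meanwhile, plot your results against dosing order, actual sampling time, dissector and tissue weight, which costs nothing.

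Dissection is the next suspect. Retinas are so small that adhering vitreous or buffer distorts the weight, and in pigmented rats a little RPE-choroid can add a lot of drug. A split between operators or low values in heavy samples would point here, so agree on one technique and practice together. If pigment clings to the retinas, fixing the eyes in 10% neutral buffered formalin for 90 minutes helps the layers separate, but first check drug recovery in whole posterior segments from fixed and fresh fellow eyes. Also check that sampling did not drift well beyond two hours over the morning.

The third possibility is uneven extraction, because lipophilic compounds in water stick to debris and plastic. Spiked QCs can miss this, and reinjection only tests the instrument. Re-extract replicate aliquots of any remaining homogenate. If they disagree, homogenize in 50% acetonitrile next time and precipitate in the same tube.

For the repeat, use a finely milled suspension with about 0.2% Tween 80, stir throughout dosing, and assay samples from the start and end. Standardize feeding, stagger doses to match necropsy, and budget for plasma. If plasma still varies widely, move to a solution or lipid formulation.

For now, give the team the geometric mean with the 45 to 310 ng/g range, marked provisional. Dividing ng/g by molecular weight gives approximate µM, but that is total drug. Free concentration may be far lower, so measure binding in retina and assay medium before claiming that you cover the cell potency.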